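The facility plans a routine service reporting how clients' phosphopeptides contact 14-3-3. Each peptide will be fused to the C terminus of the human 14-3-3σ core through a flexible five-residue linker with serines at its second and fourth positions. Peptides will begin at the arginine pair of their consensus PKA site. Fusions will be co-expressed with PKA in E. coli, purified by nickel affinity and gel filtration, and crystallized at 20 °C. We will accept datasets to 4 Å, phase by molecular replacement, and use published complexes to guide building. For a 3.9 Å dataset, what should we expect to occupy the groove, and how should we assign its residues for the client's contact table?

I would expect a phosphorylated stretch of the tail in the groove, with its phosphate held by Arg56, Arg129 and Tyr130. Tethering within a few nanometres gives an effective concentration in the millimolar range, so even a poor ligand could bind. Whether it comes from the same molecule or a lattice neighbour matters little for local contacts, but which serine carries the phosphate matters greatly.

The intended RRXS site should be phosphorylated efficiently. The two linker serines lack upstream arginines and should be much poorer substrates. However, co-expression could mean micromolar kinase working for many hours. If a good site is modified in seconds, one a thousand times slower could still be modified within the induction. Those rates are guesses, but they leave me unable to dismiss linker phosphorylation. Nickel affinity and gel filtration would not reliably separate the forms, and crystallization could select whichever packs best.

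The linker serines lie only five and seven residues before the intended one. If either occupied the pocket, the client's arginines would fall after the phosphoserine instead of before it, and every assigned contact would be wrong. I might exclude that by reach, but a flexible tail that can also bind a neighbouring molecule offers too many routes.

Could the map decide? At 3.9 Å, I would expect a strong phosphate peak and a short tube of backbone, with few recognizable side chains. A handful of misassigned residues among roughly 230 would barely move R-free, and building from published complexes would simply impose the register I expected.

There is therefore a real risk of reporting linker binding as client binding. I would model this dataset as phosphoserine flanked by unassigned residues and issue no residue-level contact table from it. For the service, I would replace the linker serines with glycine or alanine, and report contacts only where omit density independently establishes the sequence register, which will usually need about 3 Å or better.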